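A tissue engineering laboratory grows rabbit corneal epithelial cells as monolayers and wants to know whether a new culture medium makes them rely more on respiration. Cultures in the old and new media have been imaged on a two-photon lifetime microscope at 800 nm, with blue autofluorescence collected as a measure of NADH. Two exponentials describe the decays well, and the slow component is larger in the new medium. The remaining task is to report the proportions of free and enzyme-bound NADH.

Before assigning the components, consider what else emits. Corneal epithelium is rich in keratin, which fluoresces in the NADH band with a lifetime of about 1.5 ns, within the range for bound NADH. The slow component absorbs it without spoiling the fit. If keratin supplies a fraction k of that amplitude, the free-to-bound ratio falls to roughly (1 − k) times its true value. Masking is unreliable because keratin overlaps mitochondria in images.

The most effective remedy is to change the excitation, since interference climbs steeply from about 780 nm.

1. Acquire new images at 720–750 nm, collecting near 450–470 nm.

2. Sweep excitation from about 725 to 810 nm on NADH, keratin, and their mixture. Repeat on the corneal cells and on keratin-free cells such as dermal fibroblasts. A rise toward 1.5 ns in the epithelium but not the fibroblasts suggests keratin. Use one wavelength below the rise for both media.

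3. Fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response. Do not expect a third exponential to isolate keratin.

4. Compare distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). This mean is more repeatable than the separate components, although it still includes keratin. Label a₁/a₂ an apparent free-to-bound ratio.

5. Immunoblot for keratin in both media. A medium that raises keratin abundance could appear to increase NADH binding.

6. Where feasible, silence keratin 5 or 14, after confirming its expression, alongside a non-targeting control. A shorter τm suggests that keratin still contributes, as it can even with short excitation.

These controls flag interference but give no correction factor, because k is unknown and silencing may itself alter metabolism, pH, or viscosity. The supporting evidence comes mainly from solutions and keratinocyte monolayers, so rely on your own sweep to confirm the wavelength for corneal cells.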